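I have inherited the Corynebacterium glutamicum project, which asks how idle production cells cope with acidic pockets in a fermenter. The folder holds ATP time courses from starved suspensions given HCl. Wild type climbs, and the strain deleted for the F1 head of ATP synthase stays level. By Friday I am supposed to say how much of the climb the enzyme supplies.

Could that mutant make ATP at all after starving? If its substrate-level production has failed too, subtracting it could overcredit the synthase. I don't know whether that happens in this species, so I'll test it. I also need an FO deletion, which might stay metabolically fit and still respond to acid.

I'll give all three starved strains acid, mock and 5 mM glucose in parallel. Only a mutant matching wild type on glucose gets its mock-corrected acid rise subtracted from wild type's. That difference is provisional, and any leftover rise is unexplained. If both fail, Friday's report gets no number.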